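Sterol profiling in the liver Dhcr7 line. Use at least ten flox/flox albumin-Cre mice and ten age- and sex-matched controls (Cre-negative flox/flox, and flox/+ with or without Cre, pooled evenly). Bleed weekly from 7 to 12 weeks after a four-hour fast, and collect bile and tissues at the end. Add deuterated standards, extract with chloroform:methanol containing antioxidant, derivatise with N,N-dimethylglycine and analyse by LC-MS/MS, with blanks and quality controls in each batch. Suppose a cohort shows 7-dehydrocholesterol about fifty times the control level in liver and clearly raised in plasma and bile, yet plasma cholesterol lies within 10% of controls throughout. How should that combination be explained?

Your two measurements start from very different baselines. Normally 7-dehydrocholesterol is a trace sterol, roughly a thousandth of cholesterol, so a fiftyfold rise could leave it at only several per cent of the liver pool. Albumin-Cre also spares the intestine and other tissues, which continue to make cholesterol.

I would consider whether the Cre-positive heterozygotes distort your baseline. One Dhcr7 copy normally supports nearly normal conversion. Even if their precursor doubled, they form only about a third of the controls, so the pooled mean would rise by roughly a third. That would trim the fold change, but could not plausibly conceal a substantial fall in cholesterol. Comparing the control genotypes will confirm it.

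Among the handling steps, light, air and aged chloroform can degrade 7-dehydrocholesterol, but the antioxidant and a matching deuterated standard limit the error, and losses would not create a genotype-specific rise. The derivatisation matters more for your wording. Dimethylglycine needs a free hydroxyl, and you list no saponification, so you are measuring unesterified sterols, whereas roughly three quarters of plasma cholesterol is esterified. To hide a large fall in total cholesterol, the esterified fraction would have to drop selectively. That is unlikely with otherwise healthy livers, although hydrolysing a few aliquots would let you report totals.

I would read this as an effective hepatocyte block with whole-body compensation. The precursor accumulates in the liver and leaves in lipoproteins and bile, while cholesterol from extrahepatic synthesis, any dietary supply and any unrecombined cells maintains the circulating pool. Normal plasma cholesterol therefore does not imply failed deletion or an alternative route around DHCR7. Report it as preserved free cholesterol, and give absolute concentrations and the precursor-to-cholesterol ratio alongside the fold change. These data alone will not identify which source compensates most.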